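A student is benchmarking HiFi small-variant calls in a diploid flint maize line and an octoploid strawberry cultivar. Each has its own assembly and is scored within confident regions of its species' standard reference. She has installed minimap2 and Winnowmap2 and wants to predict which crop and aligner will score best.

Reads from sequence a reference lacks can align convincingly to related repeats, even inside confident regions.

1. Which crop will probably score worse? Maize will, because its abundant unshared repeats generate false SNVs that can outweigh strawberry's dosage difficulties.
2. Will repeat-aware alignment rescue it? Expect Winnowmap2 to lower F1 relative to minimap2, despite matching it in humans. Evidence remains scant, so she should check both.
3. How can she establish the cause? She should simulate assembly reads at 10-fold and 30-fold, then rerun keeping those mostly from one-to-one regions. Precision should recover and stop declining with depth.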